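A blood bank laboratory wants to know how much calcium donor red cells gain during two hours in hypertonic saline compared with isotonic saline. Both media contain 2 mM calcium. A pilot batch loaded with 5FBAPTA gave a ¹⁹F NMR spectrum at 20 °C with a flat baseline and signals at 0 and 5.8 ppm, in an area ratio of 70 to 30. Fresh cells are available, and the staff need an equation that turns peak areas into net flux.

The natural first move is to divide 30 by 100 and call the chelator 30% occupied. That assumes that every chelator molecule contributes to one of the two lines, which is unlikely in red cells at this temperature.

Follow an entering calcium ion. It converts free chelator, with area F, into a complex, with area B. Some complex then seems to attach to protein, most likely hemoglobin, giving an area P at 7–7.5 ppm. At 20 °C this line spreads into the baseline, although its calcium remains in the sample.

Total chelator is thus proportional to F + B + P, and captured calcium to B + P. Dividing gives:

f = (B + P)/(F + B + P).

Suppose that P is half of B, its rough expected size. The pilot fraction becomes 45/115, or 39%, and one in three chelated ions was overlooked. That proportion rests on sparse, noisy evidence and an indirect assignment, so each term needs measuring.

First, make the hemoglobin diamagnetic with carbon monoxide, and load with ester at about 4 mmol per liter of cells for 100 minutes at 37 °C. Reserve a starting portion and incubate the rest in the two media.

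Next, rinse every portion in calcium-free saline. Otherwise, leaked chelator adds a line near 5.5 ppm, and medium calcium is counted as uptake after lysis. Break the cells by freeze-thawing, which may double the signal-to-noise ratio.

Then comes the decisive step: record relaxed spectra at 37 °C and fit three components, with a baseline that leaves the broad one intact. Calibrate C, the chelator per liter of cells, against a known spike of its potassium salt. It follows that:

Net flux = [(fC) at the end − (fC) at the start]/2 hours.

Compare this between media, remembering that it omits calcium the cells expelled. Finally, check that the three pools add up to the load and that ionophore-driven calcium entry increases P.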